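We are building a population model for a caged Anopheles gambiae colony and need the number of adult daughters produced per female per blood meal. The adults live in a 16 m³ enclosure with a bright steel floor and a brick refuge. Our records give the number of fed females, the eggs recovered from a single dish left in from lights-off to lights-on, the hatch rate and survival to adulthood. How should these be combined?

Let N fed females each lay an average of f eggs. With hatch fraction h, survival from hatching to adulthood s, and an even sex ratio, daughters per female are R = f × h × s ÷ 2.

The dish receives only a fraction c of the eggs, so its count is D = c × N × f. Substituting D ÷ N for f therefore gives c × R. If half the eggs miss the dish, the estimate of reproductive capacity is halved.

Here c cannot be assumed to be near one. A 16 cm dish covers 0.02 m², well under one percent of the floor, and in darkness females often lay on shiny metal, probably because it resembles water. The size of that loss is unknown, so the old records cannot be corrected with a standard factor. Raise c by lighting the dish, and then measure it.

1. Two to three days after blood feeding, clean the floor and mark sample patches of total area a within the floor area A.
2. Lay filter paper over a soaked sponge in the dish, and put it beside the refuge before dusk.
3. Shine a cool, faint lamp on the dish all night, keeping the beam off the steel. Leave the room cycle unchanged and check that its timer cannot cut the lamp.
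4. At dawn, retrieve the dish, turn off the lamp, and count D and the patch eggs P. Floor eggs are F = P × A ÷ a, so c = D ÷ (D + F).
5. Alternate lamp settings, including none, over comparable nights, and retain the dimmest that gives a high c. This check matters because the practice comes from just one facility.
6. Measure h on about 200 eggs after three days. An established colony can reach 85–90%.

Finally, give the model R = [(D + F) ÷ N] × h × s ÷ 2. To predict only the daughters actually reared, multiply by c.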